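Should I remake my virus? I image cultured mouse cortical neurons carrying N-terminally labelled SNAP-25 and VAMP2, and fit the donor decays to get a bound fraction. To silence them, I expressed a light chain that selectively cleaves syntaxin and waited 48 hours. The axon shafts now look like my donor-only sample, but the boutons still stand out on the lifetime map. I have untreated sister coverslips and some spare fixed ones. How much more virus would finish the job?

Best answer: You may not need any more, because this pattern is expected after successful cleavage. Your shafts have lost their post-fusion cis complexes, which suggests that exocytosis has stopped. The boutons hold a second pool, in which SNAP-25 and VAMP2 stay associated without intact syntaxin. Expect roughly one donor in seven to remain bound there.

You can check this with what you have.

1. On the untreated coverslips, calculate the bound fraction of each bouton minus that of its adjacent shaft, avoiding regions with docked vesicles.
2. Compare the average difference with your silenced boutons at similar, near-endogenous acceptor expression. They should be about equal, or the silenced value a little higher.
3. Immunostain the spare coverslips with an antibody that distinguishes intact syntaxin to confirm its loss.

If you suspect crowding, also image a homotypic pair, which should give negligible binding.

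If these checks pass, keep your virus. The hotspots are probably binary complexes promoted by the active zone, although that is an inference and tethering could contribute. They do not show that the boutons can release.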